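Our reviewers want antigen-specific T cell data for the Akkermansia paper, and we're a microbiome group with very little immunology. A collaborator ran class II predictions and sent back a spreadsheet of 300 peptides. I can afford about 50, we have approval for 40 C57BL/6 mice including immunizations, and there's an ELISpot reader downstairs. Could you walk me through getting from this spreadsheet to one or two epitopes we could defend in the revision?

I'd buy 45 peptides, immunize with them, and test recall to both peptides and killed Akkermansia. Immunizing with bacteria can leave useful T cells too rare to detect, though how often is unclear. Peptides expand them, and bacterial recall tests natural processing.

Keep only I-Ab predictions, since B6 mice lack I-E, and collapse peptides sharing a binding core. Favor strong ranks from abundant, surface or secreted proteins in your strain, dropping cleaved signal sequences, ambiguous cores and matches to mouse or other commensals. Include known Akkermansia epitopes.

Check your colony's Akkermansia status by fecal qPCR, since prior exposure changes responses. Immunize two mice per pool of nine subcutaneously (100 µg each peptide, 25 µg LPS, incomplete Freund's adjuvant, if approved), and two with LPS and adjuvant alone. On day 12, plate 500,000 purified draining node and spleen CD4 cells with 300,000 irradiated naive splenocytes per well. Run triplicate 46-hour IFN-γ ELISpots against subpools of three (25 µg/mL per peptide) and, separately, whole killed bacteria (titrate around 10⁸), with DMSO, irrelevant peptide and ConA controls. After background subtraction, both peptide and bacterial responses must exceed those in adjuvant-only mice. Immunize with the best three subpools and recall with single peptides and bacteria, using eight more mice including controls.

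Reserve money to reorder the best two at 95% purity. Confirm them in eight fresh mice (three per peptide, two controls) with bacterial recall, dose titration and class II blockade.

Use the last twelve to compare colonized and Akkermansia-free animals, because immunization alone doesn't show that colonization primes these cells. Those responses can be mostly T follicular helper cells making little IFN-γ, so stain Peyer's patches and mesenteric nodes with tetramers and enrich magnetically (ask the NIH Tetramer Core early for both, as one may fail), or use an activation marker assay.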